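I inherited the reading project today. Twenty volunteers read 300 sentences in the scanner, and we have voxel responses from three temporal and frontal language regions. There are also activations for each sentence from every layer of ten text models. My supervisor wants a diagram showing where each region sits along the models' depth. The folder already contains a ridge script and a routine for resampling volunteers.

The existing code can tell me whether other readers would give the same ridge answer. It cannot tell me whether that answer is peculiar to ridge, which is free to ignore model features absent from cortex. I need representational similarity analysis too, where those features count. The two can diverge in auditory cortex, but I have to find out whether they do for reading.

I'll build sentence-by-sentence matrices of 1 − Pearson r for every layer and each reader's regions, select layers by Spearman correlation between matrices, and score them on withheld sentences. From ridge I'll take the median voxelwise winner. Models must outpredict a standard baseline to stay in.

Each winner becomes (index − 1)/(number of layers − 1), averaged over readers. Then I need three correlations across model-region pairs: ridge against itself in separate halves of the readers, similarity against itself likewise, and ridge against similarity. If either of the first two is low, I have noise. If only the third is, more volunteers probably won't help.

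The diagram gets two panels. Its caption will assert only what holds in both, even if that is merely an ordering.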